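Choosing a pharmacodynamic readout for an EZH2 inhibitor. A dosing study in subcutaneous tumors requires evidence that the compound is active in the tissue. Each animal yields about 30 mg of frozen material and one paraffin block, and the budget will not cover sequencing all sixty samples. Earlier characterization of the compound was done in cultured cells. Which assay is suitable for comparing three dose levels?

Use a quantitative western blot for H3K27me3, normalized to total H3. It measures the product of the enzyme and is affordable for sixty tumors. EZH2 abundance is unsuitable because catalytic inhibitors generally leave the protein in place, and target genes identified in culture may not respond in vivo.

1. Collect vehicle and treated tumors at a fixed interval after the last dose, ideally after 7 to 14 days of treatment, because the mark declines slowly.
2. Pulverize each frozen sample and acid-extract histones from 10 to 15 mg. Keep the remainder for repeats or drug measurement.
3. Establish the linear range, starting around 0.5 to 2 µg of extract, and use fluorescent detection.
4. Spread dose groups across gels, with a pooled vehicle reference on each. Inhibitor-treated cultured cells make a good control for loss of signal.
5. Report each animal's ratio as a percentage of the vehicle mean.

Stain a few blocks per group for H3K27me3 as well, since stromal and immune cells can retain the mark and mask a response. If stroma or necrosis varies widely, make immunohistochemistry with tumor-cell H-scores the main assay. An ELISA normalized to H3 is a good alternative when throughput matters more than kit cost.

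Should all three doses suppress the mark equally, the readout may have plateaued, so use drug exposure and tumor growth to separate them.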